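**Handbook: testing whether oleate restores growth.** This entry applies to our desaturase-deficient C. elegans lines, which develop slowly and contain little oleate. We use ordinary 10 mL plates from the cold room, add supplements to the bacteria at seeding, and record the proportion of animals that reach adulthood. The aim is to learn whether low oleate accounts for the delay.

Most people reach for oleic acid, but free acids fed this way can give false negatives, as their salts probably can.

1. Use methyl oleate, because an ester can rescue where its acid fails.
2. Mix 5 µL of 100 mM ethanolic stock into each plate's bacteria just before seeding, giving 50 µM over the agar.
3. Titrate beside free acid and ethanol controls, because this advice is extrapolated from other lipids.
4. Measure oleate in washed worms before accepting a negative, because it may never have entered them.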